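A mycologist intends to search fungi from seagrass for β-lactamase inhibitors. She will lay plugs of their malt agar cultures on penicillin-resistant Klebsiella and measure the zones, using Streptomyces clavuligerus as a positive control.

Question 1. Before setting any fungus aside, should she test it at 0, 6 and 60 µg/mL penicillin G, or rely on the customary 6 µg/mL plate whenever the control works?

She should use all three concentrations. The customary plate picks up the control's clavulanic acid, yet it can miss Streptomyces pratensis, whose soy agar plugs act mainly at 60 µg/mL. The extra dose may or may not add hits among fungi, but a working control cannot exclude that risk.

Question 2. How should she set up and read the comparison?

She should cut all three plugs from one culture and use otherwise identical plates, verifying full lawn growth at 60 and no clearing around sterile malt agar. A zone at 60 alone marks a candidate that the customary plate misses. Zones at 6 and 60, with none at 0, mark one that it catches. A zone at 0 shows antibacterial activity, which may conceal an inhibitor.

Question 3. What should she do with each fungus afterward?

She should record those without any zone as having no detected activity on malt agar at that age. For candidates, she should test methanol extracts against cell-free β-lactamase, and pursue those that stop nitrocefin hydrolysis when methanol alone does not.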